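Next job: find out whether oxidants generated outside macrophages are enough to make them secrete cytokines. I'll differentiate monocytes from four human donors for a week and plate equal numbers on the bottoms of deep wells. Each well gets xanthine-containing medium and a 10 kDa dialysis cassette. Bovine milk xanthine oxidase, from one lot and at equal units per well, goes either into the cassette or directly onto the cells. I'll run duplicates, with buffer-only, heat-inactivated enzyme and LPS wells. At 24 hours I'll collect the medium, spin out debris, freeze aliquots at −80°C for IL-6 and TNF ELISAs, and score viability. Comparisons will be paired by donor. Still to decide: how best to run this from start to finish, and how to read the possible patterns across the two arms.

The comparison depends on what crosses the membrane. Could enzyme escape and reach the cells? Xanthine oxidase is a dimer of about 290 kDa, nearly thirty times the cutoff, so an intact cassette will retain it. Xanthine, urate and hydrogen peroxide pass through, while superoxide mostly dismutates before getting out. The cassette arm therefore tests diffusible products, chiefly peroxide.

To run it, hydrate the cassettes, load them without nicking the membrane, and submerge them clear of the monolayer. Put buffer-filled cassettes in the direct arm and match total volumes. Place heat-inactivated enzyme in both positions and start each donor's wells together. In spare wells, measure peroxide near the cells over the first few hours to compare exposure, and include catalase with active enzyme in each arm. At 24 hours, collect, spin and freeze the medium, and score viability. Assay each donor's samples on one ELISA plate, average the duplicates, and compare log concentrations within donors. With n = 4, show every donor.

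If both arms raise cytokines and catalase prevents it, externally generated peroxide is sufficient, with no enzyme contact needed.

If only direct addition works despite similar peroxide exposure, diffusible oxidant is insufficient at that dose. The response then needs enzyme contact, uptake or short-lived species made at the cell surface. If heat-inactivated enzyme on the cells works equally well, the stimulus is independent of catalysis, with endotoxin a likely cause.

If only the cassette arm responds, check whether direct addition killed the cells.

If neither responds, while LPS works, viability is good and peroxide was delivered, these oxidants are insufficient to induce IL-6 or TNF under these conditions. If LPS also fails, that donor's run is uninformative and needs repeating.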